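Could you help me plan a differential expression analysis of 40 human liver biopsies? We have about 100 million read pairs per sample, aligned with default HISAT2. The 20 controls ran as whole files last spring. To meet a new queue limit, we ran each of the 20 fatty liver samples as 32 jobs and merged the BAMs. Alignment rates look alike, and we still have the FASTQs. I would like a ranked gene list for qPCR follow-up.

The usual approach is to accept matching alignment rates and count unique reads, but your groups differ in what gets called unique. HISAT2 reuses splice sites from earlier reads, and these appear mainly to add alternative placements. Each small job learns fewer sites, so some multimapped reads look unique. Expect roughly 2% more unique reads and a tenth fewer secondary alignments, with almost no change in alignment rate. Here, that shift is confounded with disease.

1. Realign the controls in 32 jobs with identical settings. Better still, if resources allow, run all samples with the same small number of multithreaded processes.
2. Align one biopsy both whole and in 32 pieces. For unique reads and secondary alignments, calculate 100 × (merged − unsplit) / unsplit. The sizes above rest on limited evidence, so this check matters.
3. Compare that biopsy's two gene count tables to see which genes respond to processing alone.
4. Recount the consistently aligned samples, fit your expression model, and choose qPCR targets from that ranking.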